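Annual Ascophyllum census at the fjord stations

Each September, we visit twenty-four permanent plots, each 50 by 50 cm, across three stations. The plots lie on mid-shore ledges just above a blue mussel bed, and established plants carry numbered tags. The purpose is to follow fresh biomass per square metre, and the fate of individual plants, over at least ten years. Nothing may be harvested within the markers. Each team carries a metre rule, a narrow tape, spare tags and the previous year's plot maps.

1. **Take girth 2–3 cm above the holdfast.** For every plant longer than 10 cm, pass the tape around all shoots from that holdfast and record circumference, c. Maximum circumference predicts clean weight better, but mussels settling in the canopy inflate it. When girth is squared, an extra 10% adds 21%, so changing settlement would resemble growth and dieback.

2. **Never pull bound shoots apart.** Separating shoots held by byssus threads breaks off tissue we are monitoring. Record the fouling instead.

3. **Keep tape height and tension constant.** Basal errors are also magnified, roughly doubling in percentage terms in the mass estimate. Use the base even in clean years so that the series stays comparable.

4. **Record length, L, from holdfast to longest tip.** This is the only measurement for plants of 2–10 cm. Count anything smaller, since it weighs almost nothing.

5. **Calibrate outside the markers.** Measure about 200 plants exactly as above, then harvest, clean and weigh them, so that mass, B, includes only seaweed.

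6. **Fit ln(B) = a + b ln(L × c).** Compare L × c² and length alone as alternatives. Fit small plants separately on ln(L). Test for different slopes before pooling stations, because plant shape may vary.

7. **Calculate plot biomass.** Multiply each back-transformed prediction by exp(s²/2), with s² the residual variance, because simple back-transformation underestimates the mean. Sum the plants and divide by 0.25 m².

8. **Interpret totals first.** Expect about twice the log-scale scatter that maximum girth would give. We accept this to obtain a reading every year, but small individual changes may be noise.

9. **Check the results.** Remeasure some plants and compare plot estimates with nearby harvested quadrats, remembering that location also causes differences. Evidence for inflation and breakage is observational and thin, so in a fouled year, record maximum girth on outside plants before and after cleaning, and weigh the broken pieces.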